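Molecules that travel together get counted as one, usually the one I was hoping for. I met this twice in today's reading.

On brain blots, secreted amyloid precursor protein runs almost level with its full-length parent. An antibody against a domain they share sees both, so calling the band "secreted" can inflate secretion.

In sucrose gradients of aggregated synuclein, dense non-fibrous clusters can sink as far as fibrils and be counted with them. A preliminary spin in plain buffer tells them apart. In both cases, identity takes a second kind of measurement.

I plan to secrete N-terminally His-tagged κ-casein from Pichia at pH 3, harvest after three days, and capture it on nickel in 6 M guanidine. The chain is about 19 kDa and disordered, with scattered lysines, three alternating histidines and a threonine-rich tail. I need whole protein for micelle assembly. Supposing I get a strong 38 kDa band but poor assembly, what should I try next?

Before changing assembly buffers, I should notice that I'd be identifying my material by where it ends up. A loss and a gain can offset each other there. Yeast proteases shorten this chain, while O-linked mannose slows the pieces so much that a fragment can run above the whole protein's calculated mass. I could be optimising assembly with very little intact casein.

So a high band can be truncated, and nickel capture doesn't prove that the tag remains. Tagless pieces copurify even in guanidine, probably through their own clustered histidines. I'll compare anti-His and anti-casein blots, look for a small tagged piece, and have each major band Edman sequenced. Periodic acid–Schiff staining and α-mannosidase will test for sugar. I'll also make a C-terminally tagged version, and return to assembly once I have evidence for both ends.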